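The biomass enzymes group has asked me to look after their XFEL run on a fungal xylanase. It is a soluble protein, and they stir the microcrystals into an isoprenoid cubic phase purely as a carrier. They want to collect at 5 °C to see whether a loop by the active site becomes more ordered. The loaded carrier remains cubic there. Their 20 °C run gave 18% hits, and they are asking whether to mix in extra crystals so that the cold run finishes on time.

These patterns come from crystals that happen to be in the carrier where a pulse passes through, so concentration and path length both count. Chilling may increase the path for us. A stiffened cubic phase can swell beyond its warm diameter and clump under the beam instead of breaking away, giving up to about twice the hits. Adding crystals now might spend sample needlessly.

I will keep the present loading for a pilot and film it during exposure, since offline extrusion would hide much of the clumping. Dozens of diameters at each temperature will give me r, the cold mean over the warm mean. With λ = −ln(0.82), about 0.20, my forecast for hits is 1 − exp(−rλ), or about 26% if r is 1.5.

I expect overlaps to reduce the proportion of hits that index while the total indexed still grows. I will add crystals only if indexed frames per collected frame fall short of our schedule and hits remain well below 63%. The evidence is narrow and may not carry over to this mixture, so the pilot decides.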